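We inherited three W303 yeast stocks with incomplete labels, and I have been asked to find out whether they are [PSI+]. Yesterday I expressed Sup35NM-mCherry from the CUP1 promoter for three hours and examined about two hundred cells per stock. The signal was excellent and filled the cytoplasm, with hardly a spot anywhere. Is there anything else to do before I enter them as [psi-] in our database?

Enter them as undetermined. With that reporter, most [PSI+] strains look just like yours, probably because the protein is cut into soluble pieces that keep glowing. Redo the test with Sup35NM-GFP, or Sup35NM-TagRFP-T for a red signal. Treat a known [PSI+] strain and a [psi-][pin-] strain exactly like your stocks, using the same plasmid and the shortest induction that brings out clear spots in the positive. Then compare how frequently cells have spots. Accept a diffuse stock as [psi-] only if the positive control shows its aggregates in that run.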